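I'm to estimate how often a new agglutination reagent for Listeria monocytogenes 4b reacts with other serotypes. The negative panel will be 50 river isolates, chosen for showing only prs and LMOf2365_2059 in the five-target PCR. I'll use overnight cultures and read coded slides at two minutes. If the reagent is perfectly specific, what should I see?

I want to say no reactions, but membership of my panel rests on one marker rule, applied to wild material. Rules like that admit outsiders whom the original survey missed, and their properties get credited to the intended group. In mouse colon, the standard surface markers for dendritic cells also admit unusual macrophages, distorting what dendritic cells appear to do.

My outsiders could include real 4b isolates. A perfect reagent would clump them, and I'd blame it for cross-reacting with 1/2b. I can't predict how many there will be.

The specific fact is that this two-band profile extends beyond 1/2b, 3b and 7. Surface water holds a 4b clone without LMOf2365_1900, and also 1/2a strains that have lost lmo0737 and picked up LMOf2365_2059. Another PCR would return the same bands. So I'll have all 50 typed with full established antiserum panels, O to separate 4b from 1/2b and H to separate 1/2a from 1/2b, before labelling any as a negative.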